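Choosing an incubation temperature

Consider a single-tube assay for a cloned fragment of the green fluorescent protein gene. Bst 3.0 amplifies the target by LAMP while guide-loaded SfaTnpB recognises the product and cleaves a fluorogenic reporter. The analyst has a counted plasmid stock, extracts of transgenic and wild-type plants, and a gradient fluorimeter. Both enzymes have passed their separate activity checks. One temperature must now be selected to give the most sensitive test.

The optimum may lie below both the customary LAMP range of 50–65 °C and the nuclease's own heat limit. Since each activated nuclease cleaves many reporters, slight amplification suffices. Gels and intercalating dyes track yield and consequently favour too much heat.

1. Incubate complete reactions containing about 1,000 copies at two-degree intervals from 42 to 54 °C. Measure reporter fluorescence above matched no-template controls.
2. Assay cleavage on a fixed amount of heat-inactivated amplicon, adding primers, polymerase, both or neither.
3. Where inhibition appears, try primers at one-third strength and other LAMP reagents at about 70%, retaining 250 nM nuclease, 750 nM guide and 250 nM reporter.
4. Retest the cooler temperatures on serial dilutions. Select for the lowest consistently detected input at a fixed time with negative controls, extending the range if an extreme wins.
5. Verify against qPCR using extracts and close non-targets.

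Approximately 48 °C for 40 minutes is a reasonable expectation. It rests on narrow evidence and does not extend to thermophilic nucleases or two-step formats.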